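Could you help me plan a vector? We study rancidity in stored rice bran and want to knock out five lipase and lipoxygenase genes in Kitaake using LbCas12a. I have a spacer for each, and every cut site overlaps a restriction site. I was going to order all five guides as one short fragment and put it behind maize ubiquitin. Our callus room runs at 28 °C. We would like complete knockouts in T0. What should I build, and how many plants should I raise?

Change the fragment before ordering it. Cas12a can cut guides out of a compact array, yet such arrays can give only a minority of fully biallelic rice plants, even with their own ubiquitin promoter and a ribozyme at either end.

1. Make five separate hammerhead-crRNA-HDV modules and assemble them head to tail by Golden Gate. Place them behind maize ubiquitin, and drive LbCas12a from a second strong Pol II promoter. This pairing matters more than anything else here, since neither the dedicated cassette nor the ribozymes around each guide are enough alone.

2. Resist shortening the vector by running all the guides from one U6 promoter, which can leave most targets untouched. If you truly run out of room, encode the enzyme and array on a single transcript, finish the array with an additional direct repeat, and budget for fewer complete mutants.

3. Test the design in your own room. Experience elsewhere is mixed, and this advice rests on a few guide sets in callus kept at 32 °C, warmer than yours. Raise at least 30 independent lines, and as many for any alternative, keeping the spacers the same. A handful of plants can flatter a weak design.

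4. Record each gene in each plant as wild type, monoallelic, biallelic or chimeric. Your restriction sites provide a first screen, but confirm the calls by sequencing amplicons.

5. Calculate f, the share of lines biallelic at all five genes, and choose between designs on that basis. For a 95% chance of at least one complete knockout in a future batch, raise ln(0.05)/ln(1-f) lines or more. An f of 0.3, for example, calls for nine.

With about four targets, this layout can approach complete editing, but rates fall as the list grows. If one gene resists, try another spacer first, because distance from the promoter is unlikely to be responsible.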